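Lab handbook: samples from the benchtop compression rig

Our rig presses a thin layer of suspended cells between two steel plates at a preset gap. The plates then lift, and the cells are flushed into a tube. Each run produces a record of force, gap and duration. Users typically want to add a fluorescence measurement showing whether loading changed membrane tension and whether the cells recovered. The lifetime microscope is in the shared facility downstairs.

Have fixative ready at the rig, and flush prestained cells into it as soon as the plates lift. Recovery can erase the response within minutes, so a living sample taken downstairs may look untouched. Cells fixed in time can retain the longer Flipper-TR lifetime associated with stretching.

1. Before loading, give live cells 1 µM Flipper-TR for 40 minutes at 37 °C. Adding the dye to fixed cells has not been validated.
2. Make an osmotic reference from the stained batch, using full-strength PBS (about 274 mOsm) and half-strength PBS (about 137 mOsm). Fix during swelling, preferably without changing either buffer's strength. This shows whether a known stretch survives your processing.
3. Collect unloaded, just-released and recovered samples, logging each delay. Allow ten minutes for recovery initially, then adjust from a time series. These samples distinguish a passing response from a lasting change.
4. Use 4% paraformaldehyde for 15 minutes at room temperature on everything, and rinse twice. Fixation may itself affect readings, so only identically treated samples are comparable.
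5. Mount on poly-L-lysine-coated glass to hold the cells still. Image the equatorial membrane after the same interval for each group, so that sample age does not confound the comparison.
6. Model each decay as I(t) = A1·exp(−t/τ1) + A2·exp(−t/τ2), and record the lifetime that accounts for most photons, generally the longer. Examine the maps, because whole-cell values can conceal small regions of high lifetime.
7. Confirm that the swollen reference exceeds its isotonic partner and that recovered cells are near the unloaded value. Without osmotic separation, an absent loading effect cannot be interpreted. Shorten the delay or move to a live experiment.

Report relative changes only. Lipid composition also influences lifetime, the retained fraction of signal is unknown, and live tension calibrations do not apply. The procedure rests on limited work in one cell line, so always include the reference pair. Permeabilization, alternative fixatives and extended storage remain untested.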